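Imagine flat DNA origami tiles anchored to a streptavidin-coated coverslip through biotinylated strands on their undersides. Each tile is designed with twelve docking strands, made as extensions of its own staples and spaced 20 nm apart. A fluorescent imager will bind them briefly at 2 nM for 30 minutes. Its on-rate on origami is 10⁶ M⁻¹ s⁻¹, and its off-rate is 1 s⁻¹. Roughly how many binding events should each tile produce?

An empty docking strand captures imagers at the on-rate times the concentration. Here that is 10⁶ M⁻¹ s⁻¹ × 2 nM, or 0.002 per second, so the average wait is 500 seconds. Each visit lasts about one second, leaving the site free nearly all the time. Over 1,800 seconds it therefore produces about 3.6 events. Independent sites add, giving E ≈ N × k_on × c × t for N sites.

The choice of N goes badly wrong when it comes from the nominal capacity of Dynabeads MyOne Streptavidin C1 saturated with biotinylated linker and then hybridized with docking strands. Imaging counts about a thousandfold fewer sites on those beads.

Here, however, the docking strands are built into the tile at well-separated positions, and the on-rate already belongs to origami. Streptavidin merely holds the tile down, so its capacity never enters the calculation. An occasional missing staple will not change the scale.

Use the designed twelve sites, multiply by 3.6, and plan on roughly 40 events per tile.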